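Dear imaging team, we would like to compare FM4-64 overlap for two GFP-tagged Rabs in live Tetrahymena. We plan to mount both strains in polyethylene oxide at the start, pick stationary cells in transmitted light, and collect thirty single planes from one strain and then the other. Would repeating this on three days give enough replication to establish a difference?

Thank you for the outline. Before counting replicates, notice that one group always waits longer under restraint. Cells react to what we do to them, so unequal handling can masquerade as an inherent difference. Primary blood vessel cells, for example, seem naturally poor at expressing plasmids, probably because the delivered DNA sets off an immune response.

With time under a coverslip, particularly in polyethylene oxide, more Tetrahymena contain apparent multivesicular phagosomes, a possible stress response. These accumulate FM4-64. If they lack the Rab, your second strain should look less endosomal than it is, and three days would simply reproduce the bias.

Three days is a reasonable start once the sessions change. Label and mount each sample just before use, alternate strains, and run a pilot to set a maximum slide age. Choose cells in the dye channel with GFP hidden, checking their full depth, and record only those with few or no large, vesicle-containing bodies. Keep rejection counts for each strain, and report bodies present immediately in just one, since they may be a real phenotype.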